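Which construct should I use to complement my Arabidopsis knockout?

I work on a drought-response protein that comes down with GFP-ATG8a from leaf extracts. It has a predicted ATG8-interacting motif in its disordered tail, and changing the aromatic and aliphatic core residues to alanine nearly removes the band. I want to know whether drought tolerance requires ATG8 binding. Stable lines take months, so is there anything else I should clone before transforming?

Best answer: Also clone a deletion of the core and its C-terminal flank. Your blot speaks only for ATG8a. In human cells, a double-alanine mutant can lose LC3B binding yet keep most other ATG8 partners and still function, possibly through flanking contacts. Successful complementation could therefore mislead you.

Counting the aromatic residue as 0, start by removing −1 through +8. Adjust using conservation and a model of the bound peptide, sparing folded domains and targeting signals.

Most importantly, test both mutants against the whole family. That means six paralogs in humans and nine in Arabidopsis. Co-express FLAG-tagged wild type or mutant with each GFP-ATG8 and with free GFP, then capture the GFP. Divide recovered FLAG by its input and by recovered bait, and compare with wild type. Call a mutant binding-deficient only if every wild-type interaction reproducibly drops sharply.

Check abundance, localization and turnover, then transform both and see whether tolerance follows binding. Support for the deletion comes from a single protein and may not extend to plants, so prefer your alanine mutant if it passes throughout.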